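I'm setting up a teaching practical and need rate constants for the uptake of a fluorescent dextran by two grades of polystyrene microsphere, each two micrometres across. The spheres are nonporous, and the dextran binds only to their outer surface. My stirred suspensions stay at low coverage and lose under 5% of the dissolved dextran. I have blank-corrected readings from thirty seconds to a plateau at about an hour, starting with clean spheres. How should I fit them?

Your experiment suits the standard expression q = qe[1 − exp(−kt)], where q is the bound amount and qe its equilibrium value.

With plastic particles, the reason to hesitate is usually a solute that penetrates the polymer. While its internal diffusion layer becomes established, extra flux can inflate the constant from a curve anchored at zero. Your dextran stays on the outside, so no such internal layer develops. Diffusion in the water around spheres this small settles long before your first reading.

Go ahead and fit the untransformed readings by nonlinear regression, keeping the zero intercept. Use the final readings as your starting guess for qe, and ln(2) divided by the time to half that level as your guess for k. Analyse independent suspensions separately, then give the average k and its uncertainty for each grade.

Have the students plot residuals against time, as they should for any regression. They should also report qe alongside k, because the grade that binds more need not be the one that equilibrates sooner.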